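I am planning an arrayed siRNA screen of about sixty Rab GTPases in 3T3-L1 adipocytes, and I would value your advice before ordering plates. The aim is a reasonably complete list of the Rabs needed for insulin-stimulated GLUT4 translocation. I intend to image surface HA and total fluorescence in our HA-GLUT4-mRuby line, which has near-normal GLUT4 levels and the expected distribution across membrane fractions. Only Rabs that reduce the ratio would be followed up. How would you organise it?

I would move the primary screen to parental cells, because your design gives a missed Rab no second chance. In at least one tagged 3T3-L1 line, knockdown responses are generally weak and bear little relation to those of endogenous GLUT4. That line also has only modest overexpression and normal fractionation, and it responds fully to acute Akt inhibition. Your checks therefore cannot tell you whether your line will find the Rabs.

For the screen, transfect parental adipocytes with the library, including non-targeting and Rab10 controls on each plate. Serum-starve for 2 h in bicarbonate-buffered medium and stimulate for 20 min with 0, 0.5 or 100 nM insulin. Incubate live cells with LM048 at 10 µg/ml for 2 h at 4°C. Wash, fix in 4% paraformaldehyde, add a fluorescent anti-human secondary and image.

Measure total GLUT4 before describing any hit as a trafficking defect. The surface signal depends on abundance, and possibly on conformation as well. Expect to recover most known regulators but not all. Akt1/2 knockdown is one that this stain misses, and it shows up better on the reporter at submaximal insulin.

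If you need the HA line for throughput, run a pilot first. Seed parental and reporter cells on one plate and give each non-targeting, Rab10 or Trarg1 siRNA, with and without 100 nM insulin. Repeat three times. Co-stain surface transferrin receptor, and resolve transfection first if its responses differ between the lines. Then compare surface/total ratios, using endogenous GLUT4 in parental cells and HA/mRuby in reporter cells.

If the endogenous ratio falls and the reporter matches that fall, you can use it provisionally for trafficking, retesting important negatives in parental cells before blaming residual protein or a paralogue. With any other outcome, its negatives should not remove a Rab from your list.

Sixty targets are manageable by antibody staining, so order LM048 and set up the screen in parental cells.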